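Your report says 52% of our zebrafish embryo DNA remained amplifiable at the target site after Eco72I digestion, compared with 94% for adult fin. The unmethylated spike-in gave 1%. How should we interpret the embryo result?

The simplest reading is that roughly half the embryo copies are methylated at this CpG, compared with nearly all copies in adult fin. Methylation on both strands blocks Eco72I, so protected copies remain amplifiable. The spike-in shows about 99% digestion, making enzyme failure or inhibition unlikely, provided it was in the embryo digest itself.

Treat 52% as approximate, since a shift of 0.3 cycles would move it to about 42% or 64%. It also describes just one CpG, averaged over every cell sampled. Several situations could produce it:

1. The sample may mix methylated and unmethylated cells, which is my first guess for whole or pooled embryos. Tightly staged pools or sorted cells would show whether it follows stage or lineage.

2. The parental copies may differ. This matters most before the midblastula transition, while the maternal methylation pattern is being remodelled to resemble the paternal one. A value near 50% alone doesn't establish this, so you would need a nearby SNP to distinguish alleles.

3. Copies may be hemimethylated after replication in rapidly dividing cells. Eco72I can leave very roughly half of these intact while cutting unmethylated DNA completely, so even a largely hemimethylated sample could give your result. That fraction may differ in a genomic digest, so calibrate it with synthetic spike-ins carrying your site and its flanks, methylated on neither, either or both strands. Hairpin bisulfite sequencing tests for hemimethylation directly by reading both strands together.

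4. A sequence variant may destroy the site on some copies, which is worth excluding in polymorphic zebrafish stocks. Amplify the region from undigested embryo and fin DNA, then digest the purified products. PCR products are unmethylated and should cut completely, so sequence any that resist.

I would do that quick variant check first, then bisulfite amplicon sequencing on three independent, stage-matched pools of 20 to 50 embryos, with fin from the same stock. Individual reads will show whether you have distinct methylated and unmethylated strands or patchy methylation throughout. Hemimethylated DNA also gives two classes of reads, so use the hairpin version for early, rapidly dividing stages. For now, you can report "52% resistance to Eco72I, consistent with partial methylation at this site," and measure expression separately before linking it to gene activity.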